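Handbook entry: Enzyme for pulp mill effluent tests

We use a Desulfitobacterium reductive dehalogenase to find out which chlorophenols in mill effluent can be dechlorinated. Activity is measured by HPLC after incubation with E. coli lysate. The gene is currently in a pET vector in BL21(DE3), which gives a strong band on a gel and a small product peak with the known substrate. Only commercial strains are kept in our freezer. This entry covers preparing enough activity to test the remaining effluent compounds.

A strong band says little about activity, because this enzyme works only after acquiring cobalamin and two [4Fe-4S] clusters.

1. Move the gene under a trc promoter and express it in DH5α. This is the most important step. Even with native B12 uptake, this cloning strain can give much more activity than BL21(DE3). Slower synthesis may let cofactor insertion keep pace, although that is unproven.

2. Add btuCEDFB on high-copy pRSFDuet. Its promoters are T7 and DH5α has no T7 polymerase, yet it can roughly double cobalt loading and activity, possibly through background transcription. Do not assume an arabinose-driven helper would be better.

3. Grow aerobically in rich medium, and add 1 µM hydroxocobalamin at OD600 0.4–0.6, since E. coli cannot make cobalamin from scratch.

4. At OD600 0.8–1.0, chill, purge with nitrogen, and add iron and cysteine to supply the clusters. Induce with 1 mM IPTG overnight at 15 °C. Work anoxically from here, because oxygen damages the enzyme.

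5. Assay the known substrate with titanium(III) citrate and methyl viologen, and rank cultures by product per amount of cells. Include both hosts with identical plasmids, and compare the helper with its empty vector. These checks matter because evidence for the host ranking is narrow and the helper's mechanism is unconfirmed.

6. Test effluent compounds only after settling the host. A weak preparation can miss a real substrate.

7. Purify the enzyme and calculate occupancy as moles of cobalt divided by moles of enzyme. Full loading is one cobalt, eight irons and eight acid-labile sulfides. If specific activity divided by occupancy is constant across preparations, loading probably explains their differences. Repeat for each new enzyme, since loading varies widely.

If we acquire a strain engineered for iron-sulfur assembly, try it first, as it may do considerably better.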